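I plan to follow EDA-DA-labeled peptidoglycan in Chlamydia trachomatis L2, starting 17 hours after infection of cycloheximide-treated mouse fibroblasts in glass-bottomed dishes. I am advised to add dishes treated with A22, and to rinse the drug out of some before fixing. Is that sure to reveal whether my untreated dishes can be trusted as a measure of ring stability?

Write the change in total ring label as incorporation minus removal. Untreated dishes give only that difference, so their flat signal fits either little removal or balanced replacement.

A22 inhibits MreB and blocks incorporation, leaving removal visible. Withdrawing it permits incorporation again, and with no probe supplied, any gain must come from label already present.

So yes, this works in your system for exposing reusable label. The signal disappears within an hour and returns after washout, even against excess unlabeled D-Ala-D-Ala. Untreated dishes alone therefore cannot establish stability.

Getting a normal turnover rate would take a further, unproven premise, that A22 leaves removal unchanged. It may instead trigger breakdown.

Pulse for 2 hours with 4 mM EDA-DA, rinse, and chase for 1 hour with or without 75 µM A22. Rinse spare treated dishes and fix after 30 and 60 minutes in plain medium. Compare totals per inclusion, because growth dilutes means, and state the drug-dependent decrease as loss under MreB inhibition.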